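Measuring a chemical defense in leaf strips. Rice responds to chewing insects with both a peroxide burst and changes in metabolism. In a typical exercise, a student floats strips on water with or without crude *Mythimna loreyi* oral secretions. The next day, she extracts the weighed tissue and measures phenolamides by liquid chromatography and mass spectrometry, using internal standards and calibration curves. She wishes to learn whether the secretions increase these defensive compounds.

Whether secretions need cleaning up depends on the detector. In luminol assays of leaf peroxide, they inhibit light output and should first be dialyzed. Mass spectrometry does not depend on that reaction, so the student's crude preparation is appropriate, and it preserves small elicitors that dialysis might remove. She should divide each peak area by that of its internal standard, obtain amounts from the calibration curve, and express them per gram of tissue. She can then compare treatments in the usual way, taking independent plants as replicates.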